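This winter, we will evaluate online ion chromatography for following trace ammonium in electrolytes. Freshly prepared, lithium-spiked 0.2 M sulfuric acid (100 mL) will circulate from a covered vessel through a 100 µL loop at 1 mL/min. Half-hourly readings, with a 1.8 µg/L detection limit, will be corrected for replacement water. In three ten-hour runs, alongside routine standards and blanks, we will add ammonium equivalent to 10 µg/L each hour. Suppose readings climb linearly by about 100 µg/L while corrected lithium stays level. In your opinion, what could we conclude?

Let's imagine the climb misled us despite good standards and steady lithium. The unseen step would be acid absorbing airborne ammonia, which lithium cannot track and a fresh blank would miss. Our rise is 10 µg in 100 mL, or 1 µg per hour. At roughly 10 µg of ammonia per cubic metre of indoor air, we would need to strip about 100 litres hourly. A covered vessel exchanging perhaps a litre hourly supplies around 1% of that. Substantial contamination would also push us above the amount added, unless a matching loss concealed it in all three runs.

Could volume changes fool us instead? Twenty 100 µL injections remove only 2 mL, about 2%, and level corrected lithium supports our dilution accounting and excludes appreciable evaporation or sensitivity drift.

We can conclude that the method tracks added ammonium in this acid with approximately complete recovery over ten hours, at 10 µg/L per hour. Each hourly addition is about five and a half times the detection limit, so the earliest readings are the least precise. Airborne uptake is unlikely to matter at this rate, although much slower accumulation or a different electrolyte would need its own validation.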